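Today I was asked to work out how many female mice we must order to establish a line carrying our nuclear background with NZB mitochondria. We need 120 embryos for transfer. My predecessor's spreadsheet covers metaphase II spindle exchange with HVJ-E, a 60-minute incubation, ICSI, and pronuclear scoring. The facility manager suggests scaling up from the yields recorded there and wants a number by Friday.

Those yields may build an avoidable loss into my order. Even with HVJ-E, manipulation can activate eggs, letting meiosis restart during that incubation before any sperm arrives. I will try injecting intact recipients first, then swapping spindles straight away in 2.5 µM cytochalasin B, fusing promptly and washing well. That could bring fertilization close to plain ICSI. Other labs' experience is mixed, so I will pilot both sequences together on equally aged eggs, with ICSI-only controls. Then I will divide 120 by the better sequence's transferable embryos per female used.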